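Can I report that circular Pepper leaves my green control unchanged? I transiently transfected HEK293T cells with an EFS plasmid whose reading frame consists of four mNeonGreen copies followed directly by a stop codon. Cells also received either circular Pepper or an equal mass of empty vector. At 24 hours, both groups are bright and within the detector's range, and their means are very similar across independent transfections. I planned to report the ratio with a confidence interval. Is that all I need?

A reporter that depends on degradation stays dark only as long as the cell removes it fast enough to balance its production. That is why a bright aptamer-free sample is a warning with tDeg fusions. In transiently transfected HEK293T cells, even EFS can apparently overwhelm their removal and shrink the response to Pepper, so one would compare UbC and miniCMV before interpreting a small ratio.

Your reading frame, however, ends immediately after the mNeonGreen copies. It has no degron, so the protein should accumulate in both groups, and Pepper has nothing to rescue. Bright cells and similar means are the expected outcome, and there is no reason to replace EFS for this measurement.

Go ahead as planned. Apply the same gates to both groups, divide the Pepper mean by the empty-vector mean within each independent transfection, and summarize those ratios with a confidence interval. Say whether you subtracted autofluorescence. If the interval is narrow and includes one, you can report that Pepper had no appreciable effect on this control's fluorescence under your conditions.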